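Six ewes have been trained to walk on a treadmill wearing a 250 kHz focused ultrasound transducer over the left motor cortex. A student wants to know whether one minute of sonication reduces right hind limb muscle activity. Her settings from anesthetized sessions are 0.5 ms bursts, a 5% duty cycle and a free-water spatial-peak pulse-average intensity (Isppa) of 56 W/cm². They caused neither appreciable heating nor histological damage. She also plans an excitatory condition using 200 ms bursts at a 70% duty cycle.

Question 1. What reaches the brain, and can she assume that walking ewes will accept it?

In situ Isppa is free-water Isppa times skull transmission, so 56 × 0.26 gives about 14.6 W/cm². Multiplying by 0.05 gives a temporal average near 0.73 W/cm². Despite that low average, most awake ewes may shake their heads or move suddenly. Normal histology does not establish tolerance, and equipment training does not ensure it. The scalp meets the beam before skull attenuation and may sense it, although the cause is unknown and need not involve pain.

Question 2. How should she choose the working intensity?

Before collecting data, she should give each ewe about ten seconds of suppressive pulsing. After any reaction, she lowers the intensity and tries again until the ewe is undisturbed. She tests excitation separately, using five bursts. Many ewes will probably finish at 25–40% of the original setting, here about 4–6 W/cm² in situ for suppression, and an occasional one near 10%. Working upward from a low setting is gentler but untested. The evidence behind these estimates is thin, so each ewe's behavior decides, and any change of restraint, beam path, frequency or species requires retesting.

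Question 3. How can she show that the reduced dose works?

She records each final intensity, matches it in off-target controls, and randomizes on-target, off-target and no-ultrasound sessions. She collects bilateral electromyography during steady walking, excluding unrelated movement by video. For each 30-second segment of rectified amplitude, she calculates 100 × (segment mean − baseline mean) / baseline mean. Suppression should appear as a right-sided fall of several percent, absent in controls and recovering within about two minutes, probably without altered step counts. An obvious jerk during excitation suggests disturbance first. Similar responses at different intensities in so few ewes would not prove those doses equivalent.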